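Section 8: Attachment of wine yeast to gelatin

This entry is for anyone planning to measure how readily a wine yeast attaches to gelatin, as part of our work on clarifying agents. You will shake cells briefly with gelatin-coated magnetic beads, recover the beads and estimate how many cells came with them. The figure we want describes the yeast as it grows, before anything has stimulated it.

Take cells straight from the culture, without the customary harvest and wash. In Saccharomyces cerevisiae displaying the adhesin Als5p, a single spin with gentle resuspension raises initial adhesion and aggregation about 1.7-fold. A wine yeast's own adhesins are untested, so treat pelleting as a possible influence. The assay settings below are starting values borrowed from the Als5p system.

1. Grow at least two cultures in buffered medium, so that the growth medium can double as the assay buffer. Start with a synthetic medium containing the yeast's usual sugar and supplements plus 50 mM MOPS at pH 5.5, and grow to an OD of at least 1.0.
2. Gently pipette three 1 ml aliquots from each culture, without centrifuging or vortexing. This step matters most, because replication cannot reveal a handling effect that every tube shares.
3. Add one bead per ten cells, so that cultures of different densities have the same surface available per cell.
4. Shake for 10 minutes at 170 rpm and 24°C. A short, fixed incubation gives every sample the same mechanical treatment.
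5. Collect the beads on a magnet and wash once with 500 µl TE buffer to remove free cells.
6. Shake gently in 300 µl of 1 M NaOH for 20 minutes to release the bound cells.
7. Remove the beads, which would scatter light, and read the OD600 of 200 µl.

If a later project requires washed cells, first compare untouched aliquots with aliquots spun and resuspended in the same medium, looking for clumps and measuring adhesion in triplicate. Allow the spin only when they agree within the precision you need, and test any buffer exchange separately against never-centrifuged cells.

The gelatin measurement needs no such wash, so go directly to step 1 and record the unspun value as the baseline.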